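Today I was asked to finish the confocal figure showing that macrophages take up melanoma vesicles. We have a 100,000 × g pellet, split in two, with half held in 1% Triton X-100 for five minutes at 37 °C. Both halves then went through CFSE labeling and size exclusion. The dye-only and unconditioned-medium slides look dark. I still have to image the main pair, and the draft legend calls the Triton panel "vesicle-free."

That legend needs evidence. I should be ready for similar puncta in both panels, since some vesicles may survive and protein aggregates also bind CFSE and elute early. Dark control slides cannot exclude cell-derived aggregates. I will examine both saved eluates by particle counting, fluorescence and electron microscopy. Bilayers after Triton would mean incomplete lysis, whereas fluorescent particles lacking them would suggest aggregates. Published support is thin, so these checks must guide me. If the panel stays bright, I will describe cell-associated labeled material, with vesicle uptake neither established nor disproved.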